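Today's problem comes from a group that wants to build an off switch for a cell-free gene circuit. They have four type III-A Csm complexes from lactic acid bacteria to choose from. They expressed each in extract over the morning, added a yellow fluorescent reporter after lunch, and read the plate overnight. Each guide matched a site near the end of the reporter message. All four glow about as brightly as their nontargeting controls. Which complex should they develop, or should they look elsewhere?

Flat readings like these can arise from an inactive complex, but also from an active one that was expressed before its reporter arrived. That surprises people, because a head start helps type I-E Cascade. With Csm, it can remove the repression altogether. Perhaps Csm cannot keep up with fresh transcripts in aging extract, although that explanation is untested. A late target can hide activity too, so this plate cannot choose their switch.

I would have them repeat the screen with effector, guide and reporter DNA all present from time zero. They should include several targets early in the message, plus a nontargeting guide for each complex. After sixteen hours at 29°C, they subtract the mix-only blank from every reading and divide targeting by nontargeting. Complexes that stay clearly below one across three independent experiments become candidates, and the others remain undecided.

The support for this advice is narrow, and distant systems may differ. If their circuit needs the complex made in advance, they should test a working guide on both schedules, each with its own control.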